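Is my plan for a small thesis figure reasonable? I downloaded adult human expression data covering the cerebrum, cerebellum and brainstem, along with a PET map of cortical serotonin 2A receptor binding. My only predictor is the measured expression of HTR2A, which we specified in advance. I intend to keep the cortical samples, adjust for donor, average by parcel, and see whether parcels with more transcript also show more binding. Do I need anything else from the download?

Best answer: Your cortical samples are all you need.

Dropping other structures can hurt when you are learning spatial gradients from many genes, for instance by partial least squares against sample coordinates. In that setting, the samples you include determine the gene weights, and differences between structures can help identify axes that continue through the cortex. You would then fit on the entire brain and cut down to cortex when mapping the scores.

Your predictor, however, is one gene chosen beforehand. You are estimating no gene weights or axes, so a cerebellar measurement has nothing to contribute to whether HTR2A tracks binding among cortical parcels. Pooling structures in the correlation would also answer a different question.

Go ahead and select cortex, correct for donor, and average transcript and binding within the same parcels. Compute the correlation and assess it with a spin test, since neighboring parcels are not independent. Check that the direction is consistent across donors, and describe the result as a spatial association within cortex.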